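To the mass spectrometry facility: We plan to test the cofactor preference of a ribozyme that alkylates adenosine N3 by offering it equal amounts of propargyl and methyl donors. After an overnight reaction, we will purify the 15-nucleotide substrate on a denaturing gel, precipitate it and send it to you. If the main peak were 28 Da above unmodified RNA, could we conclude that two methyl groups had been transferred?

Your inference assumes that a delicate adduct passes through its preparation unchanged. Such molecules can react again along the way, and the new form then gets credited to the original experiment. Protein chemists face this when a label turns sulfur-linked pairs of subunits into single ones, probably by breaking their bridge.

Your gel is the intervening step, and it could lead you to name the wrong donor. N3-propargylated RNA reads +38.02 Da when crude, but +28.03 Da after denaturing gel purification, the same as two methyls. The ring probably opens to a formamide (+56.03 Da), which then sheds its formyl group. An N3-methyl adduct converts only partly, so it could show +14.02, +32.03 and +4.03 Da together.

Please send a fresh crude aliquot and unmodified RNA with the purified sample. A 10 Da drop on purification would point to propargyl transfer. Also click a little with biotin azide and run a gel. The propargyl product will shift, whereas dimethylated RNA cannot.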